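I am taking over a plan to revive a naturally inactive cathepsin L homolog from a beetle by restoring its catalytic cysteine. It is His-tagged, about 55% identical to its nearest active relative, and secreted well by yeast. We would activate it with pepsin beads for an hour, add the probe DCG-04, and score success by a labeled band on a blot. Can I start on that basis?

A band needs more than catalysis. The protein must also accommodate the probe and last long enough to be seen. Whenever detection has requirements of its own, some true positives stay invisible. I remember this from mapping DNA binding with a tethered nuclease: shorten the tether and the cuts can vanish, probably because the nuclease can't reach the DNA, however well its partner binds.

My blank lane could mislead like those missing cuts. With nearly half the residues different, I can't assume normal probe binding or stability, and I might abandon a working enzyme.

A cysteine-restored cathepsin B paralog can be active although it fails to label, resists E-64 and degrades itself rapidly. That is thin evidence for a beetle cathepsin L, but enough to change my plan. I'll prepare the inactive parent alongside the mutant and sample activation at one, two, five, fifteen and thirty minutes. Each sample gets 10 µM pepstatin A, a spin, and an immediate assay with 25 µM Z-Phe-Arg-AMC. Rescue should show as repeatable cleavage that grows with enzyme concentration, with the surviving parent and a pepsin-only mock at background. I won't require labeling or full inhibition as well.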